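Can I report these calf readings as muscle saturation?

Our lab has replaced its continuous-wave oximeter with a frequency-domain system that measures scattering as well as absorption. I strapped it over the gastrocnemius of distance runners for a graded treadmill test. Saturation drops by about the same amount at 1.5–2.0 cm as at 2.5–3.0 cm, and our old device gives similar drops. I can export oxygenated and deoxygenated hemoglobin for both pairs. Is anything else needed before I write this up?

Yes, you need each runner's fat thickness under the probe. Measuring scattering does not separate tissue layers when the software assumes uniform tissue. Slopes across distance remove thin absorbers like skin pigment, but a few millimetres of fat remain in both pairs' sampled volume, on either instrument. Fat desaturates less than working muscle, so all your readings could be blunted together.

Measure everyone, however lean. For each pair, compute HbT = HbO + HbR and saturation = 100 × HbO/HbT, then take the fall from easy jogging to exhaustion. Plot and fit fall = a + b × thickness, giving b with its confidence interval. A negative b points to dilution, provided sex or fitness does not account for it. A flat line means little with few runners or similar thicknesses.

Next calculate 100 × (HbT_long − HbT_short)/HbT_short. Muscle holds more hemoglobin than fat, so a positive value suggests layering even when saturations match.

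If thicker fat goes with smaller falls, write "probably attenuated" and include thickness in comparisons. The evidence is sparse and comes from the thigh, so your calf data need this check of their own.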